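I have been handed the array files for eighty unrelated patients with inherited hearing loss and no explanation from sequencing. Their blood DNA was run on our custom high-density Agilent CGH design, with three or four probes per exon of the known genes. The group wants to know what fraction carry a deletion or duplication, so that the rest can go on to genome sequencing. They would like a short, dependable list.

That fraction depends on catching single-exon events. I could shorten the list by raising ADM-2 from 6 to 8, but the score goes roughly as |mean log2 ratio| × √probes / noise. Real three-probe variants often barely pass 6, while long, shallow artifacts pass 8. I might halve the yield and still carry false calls.

So I'll use threshold 6, with centralization and GC correction on and Fuzzy Zero off, keeping intervals of two or more probes with an absolute mean above 0.3. These should be non-mosaic variants, so I can then demand depth. A third of the probes must reach +0.5 or −0.8, and two must do so in a three-probe call.

A colleague and I will each read every profile, uncalled exons included, and I'll confirm findings by qPCR. Arrays with a derivative log ratio spread of 0.3 or more get repeated.

The cutoffs aren't well validated, so I'll try them first on our known small variants. I also need some replicates to estimate misses before I quote a fraction.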